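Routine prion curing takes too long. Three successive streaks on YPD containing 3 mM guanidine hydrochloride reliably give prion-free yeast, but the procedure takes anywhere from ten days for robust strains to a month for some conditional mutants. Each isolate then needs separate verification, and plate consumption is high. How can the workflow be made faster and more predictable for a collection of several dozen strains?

I would replace the three streaks with liquid curing in deep-well plates, followed by one plating for single colonies. Guanidine stops Hsp104 from making new prion seeds, and division dilutes out the existing ones, so count generations rather than days.

Inoculate 0.5 to 1 mL of YPD plus 3 mM GdnHCl at OD600 0.005, shake well, and dilute back on reaching about OD 1. Two rounds give roughly 15 generations, usually enough for [PSI+], and a third adds margin for [PIN+]. Allow three to five days for robust strains, then streak on drug-free YPD, several strains per plate. Group slow growers in their own block, and include a known prion-positive strain with and without drug.

Use 30°C wherever possible, and the warmest safe temperature for conditional mutants. At around 22°C, 3 mM guanidine can slow or prevent colony formation even in wild type, which could explain your month-long cases if you keep them cool. For those, pilot 0, 0.5, 1, 2 and 3 mM beside wild type at two temperatures, using the culture format and inoculum you plan to cure with. Take the highest dose that allows steady growth and confirm that it still cures, since lower doses may inhibit Hsp104 incompletely.

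Verify in batches by arraying three or four colonies per strain. Pin onto quarter-strength YPD and medium lacking adenine for [PSI+] if the strains carry ade1-14, and onto YP glycerol, since guanidine induces petites. For [PIN+], mating the array to a cured tester expressing Rnq1-GFP avoids dozens of transformations. Let the diploids grow out, then look for diffuse fluorescence alongside positive and negative controls. Save sedimentation assays or SDD-AGE for ambiguous or critical isolates.

For strains that tolerate guanidine poorly, transiently express dominant-negative Hsp104 from a URA3 plasmid, then select for plasmid loss on 5-FOA. Overexpressing wild-type Hsp104 cures [PSI+] but generally leaves [PIN+]. If you lack a suitable shaker, try a single plating at low density on a tolerated guanidine dose, since a full-sized colony represents over 20 generations, then restreak without drug and test.

Pilot the workflow on six strains, including your slowest. Freeze the starting cultures and two verified clones of each, and recheck conditional phenotypes, because passaging can select suppressors.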